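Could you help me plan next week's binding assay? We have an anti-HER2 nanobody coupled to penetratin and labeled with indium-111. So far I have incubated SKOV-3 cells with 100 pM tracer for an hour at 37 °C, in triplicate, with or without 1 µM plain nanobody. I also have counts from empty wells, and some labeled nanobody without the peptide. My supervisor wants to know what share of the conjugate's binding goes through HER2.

Your most important addition is a HER2-negative line, tested both with and without blocker. Plain nanobody can displace some penetratin conjugate even from cells lacking the receptor. Your present subtraction would credit that loss to HER2, so you cannot even quote it as a minimum. Empty wells will not expose the problem, and neither will a blocking curve that levels off.

1. Obtain a HER2 knockout of SKOV-3 if you can. An unrelated negative line is second best, because its background may differ.

2. Plate four groups: parental cells with and without blocker, and negative cells with and without blocker. Keep cell amount, both concentrations, time and temperature the same.

3. Put your labeled plain nanobody through all four groups too. It should be almost fully blocked on parental cells and hardly bind negative ones.

4. Since you work at 37 °C, use a cold acid wash to separate surface from internalized activity. Express each as a percentage of added activity per matched cell amount.

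5. Calculate HER2-specific binding as (unblocked − blocked) on parental cells minus (unblocked − blocked) on negative cells. For independent groups, its standard error is the square root of the sum of the four squared standard errors.

6. Divide that binding by unblocked parental binding to get the share your supervisor wants, carrying the errors through the ratio.

7. Compare the two blocked groups. Similar values support the estimate. If the parental value stays higher, competition may be incomplete or the backgrounds may differ, so titrate the blocker on both lines and report an approximate share.

8. Repeat the controls whenever you change the peptide or its stereochemistry.

The evidence for this effect is narrow, trace receptor on nominally negative cells could contribute, and the correction is unvalidated. Your knockout will show whether it matters for you. If blocker changes nothing there, ordinary subtraction is enough. Until then, call your result "blockable binding."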